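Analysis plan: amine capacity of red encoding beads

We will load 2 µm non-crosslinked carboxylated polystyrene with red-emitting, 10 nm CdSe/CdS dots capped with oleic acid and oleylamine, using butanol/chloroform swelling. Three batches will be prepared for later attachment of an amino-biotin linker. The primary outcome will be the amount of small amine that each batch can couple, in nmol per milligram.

Determine each batch's capacity after loading, using the cleavable amine N-APPA. Following EDC/sulfo-NHS activation and overnight coupling, we will wash the beads, release 2-thiopyridone with TCEP, and read the supernatant at 343 nm. With a 1 cm path, nmol/mg equals 125 × absorbance × volume in mL ÷ bead mass in mg. A higher reporter dose will confirm saturation.

Parent-bead values and titration would both overstate this outcome. Swelling leaves dots at the surface and lowers coupling by roughly two-thirds while raising the titrated carboxyl count. The saturated N-APPA value will therefore be our endpoint.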